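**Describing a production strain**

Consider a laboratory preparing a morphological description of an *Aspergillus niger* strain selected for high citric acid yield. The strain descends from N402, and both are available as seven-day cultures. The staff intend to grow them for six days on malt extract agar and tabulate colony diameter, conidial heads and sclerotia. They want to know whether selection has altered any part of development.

The sclerotium entry needs its own plates. Two strains that both lack sclerotia on plain agar may still differ in their ability to make them. N402 forms them on all sides of its colonies when malt extract agar contains 1% Triton X-100, giving a response against which its descendant can be judged.

1. Prepare malt extract agar with 10 mL Triton X-100 per litre, and matching plates without detergent. Use the latter for ordinary growth and conidiation. Avoid minimal and complete media as the base, since practical experience is that Triton fails in them.
2. Grow the parent on both kinds of plate first, following the conditions below. Proceed if only Triton gives sclerotia. If both do, plain plates may suffice. If neither does, try potato dextrose or oatmeal agar with 1% Triton and delay scoring until the parent responds. When there is no time for this, go directly to malt extract agar with Triton and include the parent.
3. Harvest the seven-day conidia in 0.9% NaCl with 0.02% Tween 80, and filter them.
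4. Spread about 25–100 conidia per 9 cm plate, equally for both strains. A 100 µL portion at 250 conidia/mL supplies about 25.
5. Put the parent on the same medium batch in every run, as induction varies between experiments.
6. Incubate at 30°C with consistent lighting. Examine under a stereomicroscope on day 6, and on day 14 for delayed formation.
7. Record colony size and sclerotia per well-separated colony, comparing the strains within each of about three independent runs.

A strain that grows poorly on detergent might score low without having a developmental defect. Treat a zero as informative only when the production strain grew adequately and its parent responded. Enter the result in the description as "Triton-induced sclerotium formation", together with the medium and the day of scoring.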